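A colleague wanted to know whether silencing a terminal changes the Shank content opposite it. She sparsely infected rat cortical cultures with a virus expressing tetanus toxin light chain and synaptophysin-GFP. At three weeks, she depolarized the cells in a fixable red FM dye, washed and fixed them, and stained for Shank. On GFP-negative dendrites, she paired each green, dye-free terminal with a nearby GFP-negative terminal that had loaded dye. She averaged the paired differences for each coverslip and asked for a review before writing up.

The paired comparison is appropriate, and she can go ahead.

Neighboring terminals make poor controls when the only evidence of their activity is that they lack GFP. The toxin is an enzyme, so it can cleave VAMP2 in axons expressing too little reporter to be seen. Silent terminals then enter the control group and shrink the difference. That situation calls for GFP-positive controls from sister cultures given a reporter-only virus.

Here, however, every control terminal took up FM dye during depolarization. Each one was therefore shown to recycle vesicles, and a fully silenced terminal with invisible GFP would have failed her selection rule. Additional cultures are unnecessary for this question, and her pairs have the advantage of sharing a postsynaptic cell and a network.

She should keep the coverslip averages, account for culture preparation in the analysis, and report the mean Shank difference with its confidence interval. Her methods should state the dye criterion. If the interval is narrow and includes zero, she can read it in the usual way, as evidence against a large effect.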